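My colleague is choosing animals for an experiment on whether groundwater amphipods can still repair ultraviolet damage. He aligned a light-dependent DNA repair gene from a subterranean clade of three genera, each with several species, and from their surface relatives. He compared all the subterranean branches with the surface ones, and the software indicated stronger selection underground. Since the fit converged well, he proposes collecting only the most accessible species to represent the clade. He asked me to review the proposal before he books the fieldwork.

Lineages that share an ancestor and a habitat need not share a selective regime. RELAX nevertheless assigns one K to everything labelled test, through ω(test) = ω(reference)^K, where ω is dN/dS. One genus can push K significantly above 1, indicating intensification, while another has K below 1 and is losing constraint. Convergence offers no protection, so he cannot yet let one species stand for the rest.

He should begin by placing verified premature stops, frameshifts and splice-site mutations on the tree. Different mutations in different lineages would suggest separate losses. Pseudogenes that still align should stay in, with disrupted codons masked. For copies beyond alignment, the mutations themselves are the evidence.

Next he should commit to subclades, using the genera if they match the deepest well-supported splits. This applies even if every copy is intact, because relaxation can come before loss. Groups of only a few short branches will have too little power.

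With his existing run held as provisional, he should then do the essential work of testing each subclade, internal branches included. Every run needs the same explicitly labelled surface reference, with the remaining subterranean branches unlabelled. He should correct for multiple tests, compare the K estimates, and repeat the pooled run without any genus that appears to drive it.

Finally, he should check each result against branch-model dN/dS and the mutation map. Intensification alongside pseudogenes would warn of mixed regimes or a faulty alignment. Removing pseudogenes will show whether intact copies are relaxed too, and partitioning related repair genes identically will show whether the effect is gene-specific.

If the genera agree in direction, his summary stands and the convenient species is a defensible start. If they disagree, he should report them separately and collect from each. A nonsignificant genus remains an open question, and only the experiment can show whether a relaxed but intact gene still supports repair.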